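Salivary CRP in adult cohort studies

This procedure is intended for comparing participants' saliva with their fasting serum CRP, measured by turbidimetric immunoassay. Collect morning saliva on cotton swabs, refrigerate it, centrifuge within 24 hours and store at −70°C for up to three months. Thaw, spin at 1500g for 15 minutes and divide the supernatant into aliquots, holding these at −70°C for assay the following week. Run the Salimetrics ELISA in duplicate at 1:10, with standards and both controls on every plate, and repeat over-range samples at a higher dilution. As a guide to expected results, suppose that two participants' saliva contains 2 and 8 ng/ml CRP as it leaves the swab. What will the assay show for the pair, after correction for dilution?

The assay should return about 2 and 8 ng/ml, a fourfold difference. At 1:10, the diluted samples contain 200 and 800 pg/ml, both within the standard curve, so neither needs repeating at a higher dilution.

Each sample is frozen and thawed twice before assay, which could lower the readings if it damaged the CRP enough to prevent antibody binding. However, CRP is a compact, stable pentamer that ordinarily tolerates a few such cycles. Refrigeration limits protease activity before freezing, and degradation over three months at −70°C should be negligible. Both samples also receive the same handling, so a small proportional loss would leave their ratio intact. Even a 10% loss, taken purely as an illustration, would give 1.8 and 7.2 ng/ml, a shift comparable to ordinary ELISA variation. Distorting the comparison would require a large loss, or one that differed markedly between participants, and two thaws give little reason to expect either.

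Expect corrected values close to 2 and 8 ng/ml, with the second participant about four times higher than the first.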